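A test tuned to a strong responder can turn "less" into "none". I met this twice in today's reading. In fission yeast, phosphorylation of the kinase Chk1 shows as a shifted band on a blot. Wild type shifts clearly, while a weakly phosphorylated mutant can look negative until it is enriched and probed specifically.

Likewise UltraID, an enzyme that tags its neighbours with biotin, can appear idle in primary T cells given the pulse used for cell lines. More biotin for longer works, possibly because the cells' own enzymes compete for it.

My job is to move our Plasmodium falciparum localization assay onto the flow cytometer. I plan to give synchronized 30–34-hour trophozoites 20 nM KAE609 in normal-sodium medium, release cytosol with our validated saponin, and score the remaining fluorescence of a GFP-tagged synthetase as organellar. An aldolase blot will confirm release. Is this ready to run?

My control may be the easiest thing to move, and anything harder would then score as immovable. Aldolase is my wild-type Chk1, and 20 nM my cell-line pulse. I suspect I would overcount organellar fluorescence. Unlike with Chk1, better detection wouldn't help, because the protein would really still be there.

On blots, a cytosolic enzyme can outstay aldolase at 100 nM yet clear at 1 µM, for unknown reasons. I'll therefore run 0, 100 nM and 1 µM for two hours. Before trusting the cytometer's 1 µM value, I'll image those extracted cells, unfixed, within 15 minutes. Diffuse fluorescence should be gone and organellar fluorescence preserved.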